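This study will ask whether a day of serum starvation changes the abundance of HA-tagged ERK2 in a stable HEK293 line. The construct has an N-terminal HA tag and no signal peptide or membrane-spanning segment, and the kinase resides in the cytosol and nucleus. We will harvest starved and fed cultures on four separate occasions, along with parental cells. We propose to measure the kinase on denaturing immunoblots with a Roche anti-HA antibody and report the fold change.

An immunoblot signal arises when antibody binds its epitope on protein that has been denatured, separated and transferred to a membrane. Band intensity therefore reflects the forms of the protein that the antibody can recognize.

This becomes a problem with an M3 muscarinic receptor variant bearing extracellular HA and CLIP tags in HEK293-derived cells. There, a Roche anti-HA antibody misses the mature, N-glycosylated form, which is most of the receptor. That form is made in the secretory pathway. Our ERK2 is made in the cytosol and never enters that pathway, so it has no equivalent form, whatever explains the failure with the receptor. The analysis will follow the usual procedure.

1. We will lyse all cultures in the same buffer with protease inhibitors, measure protein concentration and denature the samples in reducing sample buffer.
2. We will load equal amounts of protein within the assay's linear range. Each starved sample will run beside its fed partner, and parental lysate will identify nonspecific bands.
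3. After transfer, we will image a total-protein stain to obtain a loading signal for each lane.
4. We will block the membrane, probe with anti-HA and a suitable secondary antibody, and collect unsaturated images.
5. We will subtract local background from both measurements and calculate normalized abundance as HA-ERK2 signal / loading signal.
6. For each harvest, we will divide the starved value by the fed value and take the base-2 logarithm of that ratio.
7. We will calculate the mean of the four log ratios and its 95% confidence interval from the t distribution, then convert these back to fold changes. Each harvest counts as one replicate.

We will quantify HA-ERK2 with anti-HA alone, as proposed.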